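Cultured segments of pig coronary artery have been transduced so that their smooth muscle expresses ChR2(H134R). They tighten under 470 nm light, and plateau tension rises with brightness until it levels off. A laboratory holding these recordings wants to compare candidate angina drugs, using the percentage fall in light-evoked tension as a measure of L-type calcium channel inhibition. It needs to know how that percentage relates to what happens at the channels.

Begin with the sources of calcium. Opening ChR2 depolarizes the muscle, which opens L-type channels. ChR2 is also somewhat permeable to calcium, so strong light apparently supplies enough by itself to contract the tissue. This second route is inferred from mouse pharmacology, and its size in pig vessels must be measured.

Since force saturates, describe tension by T = Tmax/[1 + (EL50/I)^s], where I is intensity, EL50 is half-maximal intensity, and s is slope. Removing the L-type route means that more light is needed, perhaps tenfold more, while the maximum barely changes.

The largest inhibition that a pure L-type blocker can produce is B = 1 − T(blocked)/T(control). To see how it behaves, suppose both curves share Tmax and s, with midpoints a for control and b for blocked tissue. Substitution gives B = (b^s − a^s)/(b^s + I^s). As I grows, B approaches zero. Thus the obvious choice, light bright enough for full force, can make complete channel block look like almost none.

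The procedure follows from needing B close to one. Measure irradiance at the segment and ensure steady output at the dim end. Collect plateaus from 0.01 to 7 mW/mm², sampling closely below 0.2. Allow seven minutes each, since the slow time constant is roughly two minutes. Repeat with 1 µM nifedipine, verified to nearly abolish KCl contraction. Fit the curves separately, compute B, and work below the highest intensity where it reaches 0.95, accepting the smaller force.

Proton conduction adds another constraint, because sustained illumination can alkalinize the cells. Verify stable intracellular pH before exceeding 0.1 mW/mm².

Finally, test light-stable candidates on fresh segments beside nifedipine, reducing intensity if that control leaves appreciable tension. Recalibrate for each new preparation or rig. Since other targets also affect force, confirm channel inhibition by measuring calcium currents.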